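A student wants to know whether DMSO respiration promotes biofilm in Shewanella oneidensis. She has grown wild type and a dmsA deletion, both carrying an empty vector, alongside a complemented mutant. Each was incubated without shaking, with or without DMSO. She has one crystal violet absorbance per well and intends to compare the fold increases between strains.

Each absorbance pools dye from a surface ring and an oxygen-starved bottom film. Write the untreated total as (1 − f) + f, where f is the bottom's share. If DMSO multiplies only the bottom by k, the total becomes 1 + f(k − 1). An empty vector can enlarge the ring, shrinking f until a twofold rise in total almost disappears.

She should therefore repeat the plate, photograph it from the side and underneath before dissolving, and score each region separately. Adding plasmid-free wild type and mutant tests both the gene and whether her vector shifts the baseline.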